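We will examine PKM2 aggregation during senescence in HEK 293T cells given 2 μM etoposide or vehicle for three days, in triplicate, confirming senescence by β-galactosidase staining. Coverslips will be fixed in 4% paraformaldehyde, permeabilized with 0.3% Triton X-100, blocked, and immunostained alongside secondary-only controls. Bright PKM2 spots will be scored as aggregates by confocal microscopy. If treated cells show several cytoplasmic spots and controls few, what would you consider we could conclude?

Let's follow PKM2 from the living cell to the spot count. It starts as an abundant, mostly diffuse cytosolic enzyme. Paraformaldehyde crosslinks it before Triton opens the membranes, so we should retain most of both the soluble and clustered pools. Both groups get the same processing, and clean secondary-only controls would exclude autofluorescent granules and secondary antibody deposits.

Could PKM2 have moved into mitochondria instead? Some can associate with them, and Triton would let the antibody reach it. But to outshine the cytosol as just several spots, it would have to concentrate heavily in a small part of the mitochondrial population. General import should give threads or many small dots. That makes it a less likely explanation, and a TOM20 co-stain would check it. At the final step, though, brightness tells us local concentration, so insoluble deposits and reversible condensates would both be counted.

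We should also ask what state the cells are in. Large T antigen impairs p53 and Rb in 293T cells, so β-galactosidase staining is weaker evidence of permanent arrest than it would be in primary cells. That limits the senescence label without changing the difference in spots.

We could conclude that etoposide induces cytoplasmic PKM2 foci, consistent with aggregation, alongside a senescence-like phenotype. More PKM2 in a detergent-insoluble fraction would establish that it becomes insoluble, and persistent arrest after washout would strengthen the senescence claim. The images would not show that aggregation causes senescence.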